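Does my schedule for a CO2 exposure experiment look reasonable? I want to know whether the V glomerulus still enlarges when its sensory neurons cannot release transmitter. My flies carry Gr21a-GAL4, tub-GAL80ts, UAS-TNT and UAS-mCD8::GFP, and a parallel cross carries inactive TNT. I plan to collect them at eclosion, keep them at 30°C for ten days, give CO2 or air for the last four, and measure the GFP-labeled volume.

I would change the schedule, because TNT can injure the axons you plan to measure. Young adults are especially vulnerable, and 30°C drives strong expression. A glomerulus that fails to enlarge might simply be falling apart. Your inactive cross won't settle that, since it lacks both the block and the injury.

Use temperature to give the smallest effective dose. Raise the flies at 17°C and leave them there for about eight days after eclosion. Then move both genotypes to 27.5°C for roughly four days, giving CO2 or air during that time. Dissect around day 12 and divide each volume by the air median for its genotype.

These settings come from experience with one neuron class and may leave some damage, so pilot them. Before measuring volumes, score axons blind for beading, fragmentation and loss. If you find any, go older, cooler or shorter. Also image CO2 responses in projection neurons to confirm that transmission is blocked. Be aware that this schedule will miss any plasticity restricted to the first days of adulthood.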